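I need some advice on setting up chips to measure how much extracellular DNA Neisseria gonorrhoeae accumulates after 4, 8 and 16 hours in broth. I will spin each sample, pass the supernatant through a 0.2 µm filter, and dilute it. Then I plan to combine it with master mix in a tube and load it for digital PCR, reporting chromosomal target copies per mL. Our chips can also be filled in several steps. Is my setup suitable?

Yes, it is. Premixing is a concern when whole gonococci must be distinguished from free DNA, because PCR reagents lyse them and the released DNA may then be scored as extracellular. Your spin and filter remove the cells before the sample meets any reagent, so there are none left to lyse, and stepwise filling would add nothing.

Filter promptly after sampling, include a medium blank, and convert the Poisson-corrected counts to copies per mL using your dilution factors. Go ahead and combine the filtrate with master mix in the tube at all three time points.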